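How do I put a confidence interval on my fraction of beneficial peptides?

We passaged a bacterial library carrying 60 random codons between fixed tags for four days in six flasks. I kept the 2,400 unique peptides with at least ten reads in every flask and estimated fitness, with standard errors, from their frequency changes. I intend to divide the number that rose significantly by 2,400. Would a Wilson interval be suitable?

Best answer: Unique sequences in a random library are sometimes close relatives, separated by a residue or two through mutation or the way the library was built. They can have plenty of reads in all six flasks, so your filter does not exclude them. One family can account for a fifth of a dataset, although how often that happens is poorly known. If it wins, your rate is inflated, and if it loses, your rate is deflated. In both cases a Wilson interval, which assumes independent draws, is too narrow. Group the relatives first.

1. Count mismatched residues between every pair of peptides, tags included. Substitute edit distance where lengths differ.

2. Draw a histogram. Unrelated pairs should differ at about L(1 − Σp²) positions, where L is the random length and p denotes the residue frequencies. That is roughly 56 of your 60, so near matches are no coincidence.

3. Cluster by single linkage, joining any two peptides within a cutoff. Try many cutoffs and choose from a range that gives unchanged membership. Without such a plateau, examine alignments and show how the answer varies.

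4. List family sizes, and see how many apparent winners sit in the biggest families.

5. Keep the member of each family with the highest w = 1/SE². Picking the fittest would favor lucky errors. Divide significantly rising representatives by the number of families, calculate your Wilson interval from those counts, and report both sequence and family totals.

6. If you later model fitness, make family a random effect. Get R² from family means, Σwx/Σw, weighted by Σw. Recheck with representatives alone, since many singletons shrink mixed-model residuals.

If every peptide stands alone, keep your denominator. Regardless, the rate covers only detectable families, probably the less harmful ones. I would also drop "beneficial", because a harmless peptide can rise by beating the pool's average.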